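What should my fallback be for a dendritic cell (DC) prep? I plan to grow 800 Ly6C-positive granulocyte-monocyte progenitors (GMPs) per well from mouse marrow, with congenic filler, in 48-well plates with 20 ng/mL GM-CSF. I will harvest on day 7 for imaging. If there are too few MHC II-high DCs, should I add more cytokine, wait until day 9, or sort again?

Best answer: All three options keep you close to a schedule established with a different starting population. When the responder is simply slower, every early attempt looks like another failure. Pharmacologists meet this with inhibitors of the enzyme MTAP, where cancer lines that seem resistant on day six can be highly sensitive by day twelve. Your GMPs would be just as misjudged, and you might bin healthy cultures and blame the sort.

The familiar harvest mainly catches DCs from monocyte-dendritic cell progenitors, which peak by about day 7. GMPs, including Ly6C-positive ones, peak after the second week, probably because they go through intermediate precursors first. Two extra days won't cover that, and raising GM-CSF above roughly 10 ng/mL reportedly alters yield without altering timing.

Plan on three weeks from the outset. Swap half the medium for fresh GM-CSF medium every three to four days, and count donor DCs in spare wells on days 14, 17 and 21. Choose your day by number, since percentages can rise while cells are being lost. The late DCs should be mostly CD32b-positive.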